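Dear colleague,

A rule drawn from the most conspicuous examples tends to fail on real cases that look different. Drug modelers meet this when they keep only receptor models that hold a ligand in its crystal pose. They can lose their best screening model, possibly because a pocket shaped around an odd pose suits other compounds better.

Microbial ecologists meet it when they raise an abundance cutoff until an artificial mixture shows the right number of species. Every member of that mixture is plentiful, so the same cutoff deletes rare inhabitants of natural samples. Both rules demand something that a true case needn't have. Now to your plan.

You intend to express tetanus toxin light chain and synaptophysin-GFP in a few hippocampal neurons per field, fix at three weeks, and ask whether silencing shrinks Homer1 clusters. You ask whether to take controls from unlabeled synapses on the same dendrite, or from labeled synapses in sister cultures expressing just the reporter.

The first option makes visible GFP the test of silencing, and weakly expressing neurons are your rare species. A trace of enzyme can cleave their VAMP2 while their terminals stay dark. Worse, your rejects become your controls, so real shrinkage would look smaller or absent.

The ecologist can soften a cutoff, but no cutoff separates two kinds of terminal that both lack detectable GFP. Take the second option. Infect sisters on the same day, equally sparsely, with toxin or matched reporter-only virus. In both, measure synapses clearly contacted by a green terminal, on cells without somatic or dendritic GFP. Compare overall network activity, and analyze by coverslip, blocking by preparation.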